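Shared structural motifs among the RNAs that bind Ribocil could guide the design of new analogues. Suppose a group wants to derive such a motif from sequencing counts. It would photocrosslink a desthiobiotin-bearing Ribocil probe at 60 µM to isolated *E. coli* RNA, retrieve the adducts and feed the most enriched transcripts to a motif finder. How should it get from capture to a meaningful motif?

Generate the list by crosslinking an alkyne probe and clicking on desthiobiotin afterwards, precipitating before and after the click.

For each transcript, capture is roughly L + B, where L depends on the ligand and B does not. Pretagging can make B substantial, so a motif could merely describe background. Target competition lowers the target's L and says nothing about B elsewhere.

The complete alkyne workflow improves RT-qPCR selectivity two- to threefold here, but leaves some B. A matched ligand-free probe estimates that remainder. Search for motifs among transcripts whose ratio, (L + B)/B, reproducibly exceeds one.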